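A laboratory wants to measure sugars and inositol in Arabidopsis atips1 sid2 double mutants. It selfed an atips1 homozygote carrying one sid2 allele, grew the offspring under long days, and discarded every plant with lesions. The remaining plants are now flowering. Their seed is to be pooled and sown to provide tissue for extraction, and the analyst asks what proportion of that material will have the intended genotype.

The answer depends on which genotypes survived the cull. Selfing gives zero, one and two sid2 alleles in proportions 1/4, 1/2 and 1/4. If these classes form lesions at frequencies a, b and c, the discarded fraction is p = a/4 + b/2 + c/4. Double homozygotes make up (1−c)/[4(1−p)] of the remainder.

Treating sid2 as recessive sets a = b = 1 and c = 0, which predicts a pure stock. In atips1, however, one defective SID2 copy prevents lesions. Thus b = 0 and p = 1/4, so only one third of the retained plants are double homozygotes.

The other two thirds segregate again. Assuming equal seed yields, the pool contains 1/3 + (2/3)(1/4) = 1/2 double homozygotes. Another third is heterozygous, and one sixth can develop lesions. The extracts would describe a mixture.

Therefore, genotype the flowering plants and harvest only sid2 homozygotes. Evidence for this dominance rests on one allele combination, so check b by inducing known heterozygotes beside atips1 controls of the same age.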